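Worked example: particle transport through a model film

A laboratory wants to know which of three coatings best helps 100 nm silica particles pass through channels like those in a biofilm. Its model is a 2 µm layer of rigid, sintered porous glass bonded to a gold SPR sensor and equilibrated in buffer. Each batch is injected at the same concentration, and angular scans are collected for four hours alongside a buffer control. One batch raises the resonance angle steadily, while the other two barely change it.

On a living biofilm, loosening near the gold can lower the angle for hours and conceal arriving particles, so reflectivity at the dip minimum is the better early indicator. Sintered glass cannot loosen in this way, and the usual angle analysis applies. Calculate Δθ = θ(t) − θ(t₀), with t₀ the injection time, subtract the buffer control, and rank the batches by the rate and size of the increase. Provided replicates agree, the batch that raises the angle delivers the most material to the bottom few hundred nanometres.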